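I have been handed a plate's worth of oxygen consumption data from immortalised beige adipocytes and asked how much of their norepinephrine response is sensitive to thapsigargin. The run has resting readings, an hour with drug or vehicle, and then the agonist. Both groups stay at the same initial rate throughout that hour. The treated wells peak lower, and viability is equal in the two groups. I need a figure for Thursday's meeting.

Normally I would subtract the reading just before the agonist from the peak, although that exaggerates inhibition whenever thapsigargin has raised resting respiration. In that event I would have to measure from the pre-drug rate.

Here the traces stayed level for the whole hour, so the two baselines are the same and the ordinary subtraction is sound. I will average the increments in each group and report 1 − (treated increment / vehicle increment), alongside the traces. The lower peak is a real loss of stimulated respiration and, with viability intact, makes SERCA involvement plausible.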